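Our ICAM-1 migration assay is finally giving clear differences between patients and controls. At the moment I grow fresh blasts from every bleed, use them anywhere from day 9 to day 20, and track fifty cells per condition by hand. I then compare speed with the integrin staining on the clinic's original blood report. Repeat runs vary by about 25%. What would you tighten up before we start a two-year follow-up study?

First, measure CD18 and CD11a on the cells you image, on the assay day. Culture can change both expression and subset composition, including losing any revertant cells, so the clinic's report may not describe your blasts.

- Fix a narrow window, such as days 10 to 12, with consistent IL-2 feeding, and record CD4/CD8 proportions.
- Freeze PBMCs from each bleed and run each patient's visits together, alongside one banked reference donor.
- Standardise the ICAM-1 lot, coating, cell density and frame interval, and image at 37°C.
- Automate tracking with TrackMate, aiming for 200 cells across three wells. Analyse blind, report motile fraction as well as speed, and treat donors as the biological replicates.

Before starting, run three independent cultures from one frozen bleed to see how much variation remains and what change you could detect.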